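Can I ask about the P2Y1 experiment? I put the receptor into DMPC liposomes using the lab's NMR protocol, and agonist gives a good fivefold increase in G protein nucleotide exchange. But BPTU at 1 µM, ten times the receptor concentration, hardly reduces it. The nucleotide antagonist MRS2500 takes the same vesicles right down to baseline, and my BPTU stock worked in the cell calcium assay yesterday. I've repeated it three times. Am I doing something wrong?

Probably not. Your controls show that the receptor and stock both work, and my best bet is the DMPC. BPTU binds on the outside of the helical bundle, in a shallow pocket facing the lipid, so the membrane is effectively part of its site. MRS2500 binds from the water. A thin, cholesterol-free bilayer could therefore spoil BPTU binding while leaving the nucleotide ligands working. BPTU might also penetrate DMPC poorly, so a tenfold excess could be far too little, though only comparing lipids will show whether DMPC is to blame. DMPC also melts at about 24 °C, so it may be partly gel at room temperature.

The next possibility is that BPTU is being diluted or lost. It is very greasy, so its fraction in the lipid matters more than its tenfold excess over protein, and it can be lost to plastic or precipitate in aqueous dilutions. Also, as an allosteric antagonist, it can look weaker with saturating agonist or with a different agonist from the one in your cell assay.

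Start with the vesicles you have. Add 0.1 to 30 µM BPTU directly from DMSO, keeping solvent at 1% throughout, preincubate for 30 minutes at 30 °C, and assay at that temperature. Use the same agonist as in the cells, near its EC80 in the vesicles, with MRS2500 as the control. If inhibition appears at low concentrations, it was dose, delivery or assay conditions. You can then add empty liposomes, and a rightward shift will tell you that lipid is diluting the compound.

If it stays weak or needs the top doses, where aggregation or bilayer disruption can mimic inhibition, reconstitute into POPC or 3:1 POPC/POPG, with and without about 20 mol% cholesterol, alongside DMPC at the same lipid-to-protein ratio. Repeat the titration, compare each against its own agonist response, and choose a mixture that works at a low dose. Should all of them fail, test whether BPTU stabilises the purified receptor in a thermal shift assay, and check your construct for mutations around the pocket on helices 1 to 3, particularly if the cells express wild type.

I'd hold off making an NMR sample with BPTU until one of these conditions gives clear inhibition. If you change lipids, record a new reference without BPTU, since lipid alone can shift peaks.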